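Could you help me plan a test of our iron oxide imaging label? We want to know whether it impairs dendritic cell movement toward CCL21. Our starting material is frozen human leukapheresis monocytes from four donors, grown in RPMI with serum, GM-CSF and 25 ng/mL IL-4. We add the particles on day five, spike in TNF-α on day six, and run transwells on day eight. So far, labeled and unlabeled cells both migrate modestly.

Counts in the lower chamber come from random movement plus chemotaxis through CCR7, which cells acquire as they mature. Your TNF-α has to induce that receptor against leftover IL-4, which inhibits even at 1 ng/mL. Both groups may therefore be held back, making harm from the label harder to detect.

1. Make the essential change on day six. Recover floating and attached cells, discard the old medium after centrifugation, and wash three times in ample cytokine-free RPMI. Treat both groups identically.
2. Allow 48 hours in new RPMI supplemented only with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α.
3. Keep an immature sample and, initially, an unlabeled sample matured with IL-4. Evidence for withdrawal is limited, so confirm it in your thawed cells.
4. Check CCR7, CD25 and CD83, then run five-hour migrations through 8 µm pores toward 500 ng/mL CCL21 in RPMI with 1% human albumin.
5. Deduct each sample's medium-only count, and compare labeled with unlabeled cells within donors.

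This tests the label in vitro and will not establish homing in patients.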